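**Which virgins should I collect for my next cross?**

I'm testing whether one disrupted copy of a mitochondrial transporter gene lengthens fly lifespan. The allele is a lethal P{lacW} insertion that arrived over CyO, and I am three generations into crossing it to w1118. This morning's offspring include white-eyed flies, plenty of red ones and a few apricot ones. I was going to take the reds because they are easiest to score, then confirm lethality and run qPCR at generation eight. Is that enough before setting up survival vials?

Save the apricot flies, and don't choose until you have genotyped both colours. Your chromosome may have carried two insertions that began recombining apart once CyO was gone. Mini-white gives different shades at different sites, so a dark insertion can mask a pale one, and the pale one could be yours. Your lethality check could pass either way, because an unrelated insertion can also be homozygous lethal.

Here is what I would do.

1. Order a transposon primer and a facing primer in the adjacent transporter sequence. Only the intended insertion should give this junction band.
2. Recheck the colours in flies of one sex and age, since both affect pigment. Repeat this at every generation.
3. Set up single virgins of each shade with w1118 males, keeping the lines apart. Extract the mothers' DNA once you see larvae.
4. Run the junction reaction, a reaction within the transposon and a genomic control on each mother, the original stock and w1118. Keep the junction-positive lines. A mother with the internal band but no junction has an insertion somewhere else. If all your lines lack the junction, begin again from the stock.
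5. Carry on until carriers give a single pigmented class, because some positives may have both elements. Then repeat the PCR.
6. Compare mRNA and survival between heterozygotes and their white-eyed siblings. Include the other insertion, if there is one, as an added control.

Don't insist that the transcript be halved. A genuine carrier might retain three quarters, and −log2(0.75) is only about 0.4 cycles, so start with around six biological replicates. Nor must the wrong line look normal, as its target expression can be elevated for reasons that remain unclear.

There is too little evidence to say that apricot usually wins. Also, a uniform colour can conceal tightly linked or similar-looking insertions, so measure copy number or map them if you need to exclude that.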